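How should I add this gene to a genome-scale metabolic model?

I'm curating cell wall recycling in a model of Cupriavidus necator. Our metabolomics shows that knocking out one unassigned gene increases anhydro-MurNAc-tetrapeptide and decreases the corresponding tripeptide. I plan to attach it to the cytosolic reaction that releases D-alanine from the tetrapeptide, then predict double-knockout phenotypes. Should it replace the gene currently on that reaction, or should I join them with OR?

Neither rule is justified yet. Your metabolites are wall breakdown products, so their proportions depend on what the wall contained. Knocking out a periplasmic L,D-transpeptidase reduces the tripeptide supply and can mimic loss of the cytosolic L,D-carboxypeptidase. In that case, OR would invent a backup enzyme, and replacement would remove the real one. Either error would carry into your knockout predictions.

Get three comparisons with wild type first:

1. Look up UDP-MurNAc-tetrapeptide in the metabolomics. Accumulation, with falling UDP-MurNAc-pentapeptide, means Mpl is receiving untrimmed peptide and supports your cytosolic reaction.
2. Request muramidase profiles of purified walls. Depleted 3-3 cross-links and tripeptide stems support a periplasmic transpeptidation reaction instead.
3. Have the importer gene ampG deleted in both strains, and measure cells and medium. A cytosolic enzyme should lose its effect on anhydro-tetrapeptide, whereas one acting before import should keep it.

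These signatures are not established across species, so require them to agree. Until then, leave the gene unmapped, or run both model versions and flag every prediction that differs.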